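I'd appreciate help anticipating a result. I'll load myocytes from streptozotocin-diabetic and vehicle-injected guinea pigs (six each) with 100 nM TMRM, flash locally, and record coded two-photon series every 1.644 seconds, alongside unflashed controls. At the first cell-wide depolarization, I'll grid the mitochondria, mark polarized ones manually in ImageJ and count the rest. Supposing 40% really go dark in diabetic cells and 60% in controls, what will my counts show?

If the counts came out wrong despite stable unflashed cells, the likeliest culprit would be scoring by subtraction. Anything unmarked becomes a depolarized mitochondrion, including nuclei, gaps or organelles that have left the focal plane. If a tenth of the grid were empty, 40% and 60% would read as 46% and 64%. Erasing the difference would require about a third of the diabetic grid to be empty, with none empty in controls. That is implausible in densely and regularly packed cardiac myocytes, and checking the grid against the pre-flash frame largely removes the error.

A second possibility is that the dye misreports the event. At 100 nM, some TMRM self-quenching could produce transient brightening upon depolarization, or the chosen frame could precede full dye loss. However, individually resolved mitochondria lose their signal within seconds of a large depolarization, and cell-wide episodes typically last roughly tens of seconds. Frames 1.644 seconds apart should capture that well.

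The counts should therefore show about 40% depolarized mitochondria in diabetic cells and 60% in controls, with about 60% and 40%, respectively, marked as polarized. Borderline calls may shift these values by a few points, but the difference of roughly 20 points should survive.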